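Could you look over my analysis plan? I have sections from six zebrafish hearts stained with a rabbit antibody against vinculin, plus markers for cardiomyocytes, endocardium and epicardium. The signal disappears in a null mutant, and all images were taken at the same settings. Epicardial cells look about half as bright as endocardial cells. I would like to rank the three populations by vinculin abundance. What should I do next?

Confirm the ranking with a second vinculin antibody, raised in another host and preferably against another epitope. Your mutant shows that the signal comes from vinculin. However, binding partners or fixation might hide more of the epitope in epicardium, making it falsely dim in all six hearts.

Titrate both antibodies and co-stain sections from each fish. Include each antibody alone to detect competition, and swap fluorophores to exclude channel effects. Outline cells using your lineage markers and measure the background-subtracted means, A and B.

For clearly positive cells, calculate d = log2(A/median A) − log2(B/median B), using each field's medians. Compare d between populations, with fish as replicates. A gap of one unit is a twofold disagreement, as large as your entire effect.

Accept the ranking if both antibodies give the same order and disagree little relative to the differences between populations. Otherwise, seek mass spectrometry of sorted cells, since averaging cannot reveal which is right. How often such disagreement occurs is unknown. Until you have checked, describe epicardium as less intensely labeled with this particular antibody.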